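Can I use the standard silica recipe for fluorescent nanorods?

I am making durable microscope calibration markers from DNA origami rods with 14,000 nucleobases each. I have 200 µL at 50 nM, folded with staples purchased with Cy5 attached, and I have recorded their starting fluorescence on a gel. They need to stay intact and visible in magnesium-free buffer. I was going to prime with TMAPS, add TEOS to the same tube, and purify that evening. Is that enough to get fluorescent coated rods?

Yes, your same-day plan is the right starting point.

Extra care is needed when a coating's function comes from a bulky silane that must compete with TEOS. TEOS probably builds its network first, so it can dictate the shell's behavior even as a minor ingredient. That is why a cleavable silane should replace TEOS, and why a dye silane is added after it. Your Cy5 is already attached to the staples, so no dye has to enter the growing silica. You can coat as usual.

1. Calculate the amount of nucleobases as 50 nM × 200 µL × 14,000, which is 140 nmol. If your bare control must come from this stock, remove it first and scale the amounts down.
2. Add 0.84 µmol of TMAPS, a sixfold excess, and mix to prime the DNA.
3. Add 2.1 µmol of TEOS, a 15-fold excess, and rotate for six hours.
4. Purify the rods to remove leftover silane.
5. Place coated and bare samples in magnesium-free Tris-acetate-EDTA for three hours or longer.
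6. Run them on a gel beside unchallenged samples and scan the Cy5 channel. The coated rods should remain intact and fluorescent, while the bare ones should break down.
7. Check by electron microscopy that the coated objects are separate rods, then check their brightness on the microscope you want to calibrate.

If the coated rods fail the challenge, increase the TEOS dose and reaction time until they survive. If the bare rods survive too, lengthen the challenge, because it has not yet demonstrated protection.

Coating results are not uniform from lab to lab, so verify this batch before making more. You have no reason to add the three-day incubation that a dye silane would require.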